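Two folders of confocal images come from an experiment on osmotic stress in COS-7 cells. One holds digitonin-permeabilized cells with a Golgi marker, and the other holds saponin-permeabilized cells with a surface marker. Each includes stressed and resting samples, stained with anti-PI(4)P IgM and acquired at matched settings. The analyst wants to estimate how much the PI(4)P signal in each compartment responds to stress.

Normalize each compartment to resting cells from its own preparation, taking the Golgi from the digitonin folder and the surface from the saponin folder.

To see why, approximate the mean intensity within a marker mask as I = B + kL. Here B is background, L is unoccupied lipid, and k is detection efficiency for that reagent, compartment and preparation.

For recombinant SNAP-P4C applied in cold saponin after warm paraformaldehyde and glutaraldehyde fixation, k is useful at both membranes. Two preparations would then discard cell-by-cell pairing for nothing. These images were made with IgM, for which k is small at the Golgi under the saponin protocol and small at the surface under the digitonin protocol. The two-folder design is therefore appropriate.

Subtracting background leaves kL. Provided stress leaves k unchanged, it cancels within a folder:

Fold change = mean(I − B) in stressed cells ÷ mean(I − B) in resting cells.

Calculate this once per compartment for every independent experiment. Because k does not cancel between folders, the result describes each pool's response without establishing which pool is larger.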